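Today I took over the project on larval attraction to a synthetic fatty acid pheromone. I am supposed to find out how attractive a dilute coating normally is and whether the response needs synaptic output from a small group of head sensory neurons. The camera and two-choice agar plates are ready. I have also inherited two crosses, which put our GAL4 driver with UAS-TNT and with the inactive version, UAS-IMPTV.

Neither cross is sure to give me normal larvae. Inactive toxin can blunt attraction too, although the reason is unproven. My first job is therefore to cross UAS-TNT to the driver's empty landing site in the same background.

I will choose the dose from a response curve in those larvae, then run all three genotypes together, adding driver-only animals to check GAL4. Each plate gives one value: time on pheromone minus time on solvent, divided by total time.

The empty-site mean, B, will be my figure for normal attraction. Calling the IMPTV mean I and the TNT mean T, I need Tukey intervals for B − T (total loss), B − I (loss without cleavage) and I − T (added loss from synaptic block, given comparable expression).

If I sits tightly beside B and both exceed T, silencing explains the deficit. An intermediate I means that some loss may be nonspecific. If I drops as far as T, I cannot credit silencing. A low I also calls for testing UAS-IMPTV without the driver, to look for insertion, leak or background effects.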